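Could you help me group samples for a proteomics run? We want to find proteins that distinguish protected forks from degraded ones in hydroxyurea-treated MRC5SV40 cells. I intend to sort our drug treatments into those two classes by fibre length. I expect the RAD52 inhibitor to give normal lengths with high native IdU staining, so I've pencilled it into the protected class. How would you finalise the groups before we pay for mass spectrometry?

High native IdU beside normal lengths is what catches my eye. RAD52-inhibited MRC5SV40 cells show MRE11-dependent shortening under an S1 nuclease protocol, so your sorting rule could put degraded forks in the protected class.

First, retest every treatment with that pattern against vehicle, using direct spreading, a buffer-only mock and S1. Keep hydroxyurea exposure within four hours.

For mock and S1 samples, extract the labelled, stalled cells for 5–10 minutes with 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. Wash with PBS followed by S1 buffer (50 mM NaCl, 30 mM sodium acetate, 10 mM zinc acetate, 5% glycerol, pH 4.6). Apply 20 U/mL enzyme, or just buffer, for half an hour at 37°C. Wash in buffer and then 0.1% BSA in PBS before scraping, pelleting and spreading.

Then assign the groups. Shortening that emerges in the mock suggests handling, so leave those treatments unassigned. Where only S1 shows shortening, test rescue with 50 µM mirin in digested samples, and give those treatments their own proteomics group.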